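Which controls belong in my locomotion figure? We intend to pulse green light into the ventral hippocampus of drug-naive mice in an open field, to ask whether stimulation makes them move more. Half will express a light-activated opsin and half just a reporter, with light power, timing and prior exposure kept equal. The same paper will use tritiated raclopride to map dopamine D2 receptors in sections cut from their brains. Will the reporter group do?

Yes, it will. The case that needs more is behaviour recorded with the drug on board. Mice on 1 mg/kg raclopride show an open-field locomotor rise during pulsed green light to the ventral hippocampus with no opsin at all, and undrugged controls miss it. Your raclopride is applied after death, so it cannot influence the tracking.

Work out light-on minus baseline distance per minute for each animal. Plot those changes for both groups, and present the opsin mean minus the reporter mean, with a confidence interval, as your stimulation effect.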